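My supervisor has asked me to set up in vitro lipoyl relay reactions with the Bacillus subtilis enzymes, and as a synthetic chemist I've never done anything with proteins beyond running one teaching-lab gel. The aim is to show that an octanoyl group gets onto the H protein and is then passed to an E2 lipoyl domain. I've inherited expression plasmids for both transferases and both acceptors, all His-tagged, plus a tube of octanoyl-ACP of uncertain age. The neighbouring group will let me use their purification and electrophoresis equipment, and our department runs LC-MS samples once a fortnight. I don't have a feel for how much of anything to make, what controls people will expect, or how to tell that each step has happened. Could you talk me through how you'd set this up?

Start by purifying LipM, LipL, GcvH (the H protein) and the E2 domain on nickel resin, with a neighbour's help. One litre of culture each should provide the 1 to 2 mg you need. Get intact masses first, including the octanoyl-ACP, since its thioester hydrolyses and E. coli can premodify acceptors. If necessary, replace the donor or express the acceptors in a lipB lplA mutant.

Try 50 µL containing 20 µM each acceptor, 50 µM octanoyl-ACP and 2 µM each enzyme in 50 mM phosphate, pH 7, with 100 mM NaCl, for an hour at 37 °C. Avoid DTT, which attacks thioesters.

Omit donor, LipM, GcvH and LipL in turn. Without LipL, only GcvH should be modified, and E2 modification should require all four.

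On 20% native gels, octanoylated acceptors usually run faster. Try 12% SDS-PAGE too, where E. coli GcvH runs faster once octanoylated, despite gaining mass. Yours may differ, so compare reactions with and without enzyme on both. Include a donor-only lane, since ACP can be mistaken for GcvH. Freeze aliquots for LC-MS, expecting an extra 126 Da.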